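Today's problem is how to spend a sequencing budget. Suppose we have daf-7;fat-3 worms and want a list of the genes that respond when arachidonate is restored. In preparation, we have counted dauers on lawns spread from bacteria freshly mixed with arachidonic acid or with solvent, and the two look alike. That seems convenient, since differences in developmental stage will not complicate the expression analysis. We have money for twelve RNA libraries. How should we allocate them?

Allocate none yet. Your gene list depends on having restored arachidonate, and those matching dauer counts give you no assurance of that. Free arachidonic acid stirred into food at seeding can be ineffective where its methyl ester works. You could sequence two equally deficient populations and wrongly conclude that hardly any genes respond.

First repair the feeding. For every 10 mL of agar, put 5 µL of 100 mM methyl arachidonate in ethanol into the bacteria and spread them immediately. That is 50 µM for the plate. Controls get equal ethanol, and all plates get 13 µM cholesterol. Look for fewer dauers after 72 hours at 20°C. Because support for the ester covers few conditions, also confirm by LC-MS/MS that washed animals have regained 2-arachidonoylglycerol and anandamide.

Now divide your libraries into six ester and six vehicle replicates, harvesting synchronized larvae before their development visibly diverges. When you write up the list, describe the genes as responding to arachidonate or its products, because this treatment replenishes both.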